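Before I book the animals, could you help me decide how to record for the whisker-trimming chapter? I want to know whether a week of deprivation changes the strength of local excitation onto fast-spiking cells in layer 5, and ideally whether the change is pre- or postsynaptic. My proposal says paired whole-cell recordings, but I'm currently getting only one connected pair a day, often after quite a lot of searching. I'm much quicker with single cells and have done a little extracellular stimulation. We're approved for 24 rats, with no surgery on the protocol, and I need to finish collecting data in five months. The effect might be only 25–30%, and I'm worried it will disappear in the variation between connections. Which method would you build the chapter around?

I'd build the chapter around single-cell recordings from fast-spiking cells, combining miniature EPSCs with local extracellular stimulation, and keep pairs as a supporting experiment. At one pair per rat, you'd have about 12 per group. If the standard deviation of connection strength is around 80% of the mean, detecting a 30% change takes over 100 per group.

Use about four rats to settle the protocol, leaving ten trimmed and ten sham-handled littermates. Aim for four to six cells per rat, recorded blind in identified deprived or matching control columns. Confirm fast spiking with a potassium-based internal, then clamp near the chloride reversal potential at about 32 °C, with strict series resistance limits.

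In each cell, stimulate at a fixed distance, roughly 100 µm away within layer 5. Collect an input-output curve and five-pulse trains at 20 Hz for paired-pulse ratio and coefficient of variation. Raw evoked amplitude depends heavily on electrode placement, so a neighbouring pyramidal cell is a useful reference, although deprivation may change its input too. Finish the last cell in each slice with minis in 0.5 to 1 µM TTX and a GABA-A blocker.

Altered quantal amplitude with unchanged short-term dynamics suggests a postsynaptic change, while shifts in paired-pulse ratio and variability suggest a presynaptic one. Minis come from all inputs, so replacing calcium with 2 to 4 mM strontium is better if you need quantal size from the stimulated pathway.

The main cost is specificity, because extracellular stimulation also recruits passing and long-range axons. Describe the result as locally evoked excitation. If the claim must concern layer 5 pyramidal inputs, glutamate uncaging is the best alternative without surgery, provided a working rig is available.

For the supporting pairs, hold the interneuron and search with fresh pyramidal cells, noting each break-in time. In layer 5A, presynaptic dialysis appears to raise release probability, and can nearly double responses over 20 to 30 minutes while lowering paired-pulse ratio. Unequal dialysis could therefore hide your effect or mimic a presynaptic change. Compare groups at matched times, ideally the first ten minutes, which probably better reflect the intact synapse. The drift may differ under your conditions, so follow your pilot pairs for about 50 minutes.

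Before booking, estimate power from your existing single-cell data, treating the rat as the experimental unit, since 25% could still be marginal. Choose one primary measure and agree the change of method with your committee now.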